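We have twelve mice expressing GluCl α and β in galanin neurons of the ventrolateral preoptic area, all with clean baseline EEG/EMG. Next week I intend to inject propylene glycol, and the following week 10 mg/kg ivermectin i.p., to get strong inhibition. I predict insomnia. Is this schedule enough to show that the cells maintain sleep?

You could get your predicted insomnia even if those cells were irrelevant. At 10 mg/kg, ivermectin alone can keep mice awake at the expense of both NREM and REM, and a solvent injection cannot reveal that. Revise the schedule as follows.

1. Add identically operated β-only mice, which lack a working channel.
2. Pilot 5 mg/kg in them, recording one day before and at least two days afterward. Accept it only if no state changes and the confidence intervals rule out shifts as large as your predicted insomnia.
3. Verify inhibition in α+β mice on the second day by labeling c-Fos and galanin. There is little room to go lower, since 2.5 mg/kg may leave sleep untouched even with both subunits. These doses have thin support and need checking in preoptic cells.
4. Inject both groups with vehicle, then ivermectin, at a matched circadian time. Score each light and dark phase for four days.
5. Test the group × treatment interaction. Only the ivermectin-minus-vehicle change beyond that in β-only mice counts as silencing.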